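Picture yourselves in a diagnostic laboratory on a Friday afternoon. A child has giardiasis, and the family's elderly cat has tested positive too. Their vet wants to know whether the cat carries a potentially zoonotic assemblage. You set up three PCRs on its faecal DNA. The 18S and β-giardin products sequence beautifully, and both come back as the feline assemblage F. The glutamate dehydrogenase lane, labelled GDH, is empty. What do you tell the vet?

Most of you want to clear the cat. But two witnesses looking through the same window can miss the same thing. Genotyping primers can favour one member of a mixed infection so strongly that the other leaves no visible peak, and 18S and β-giardin both often overlook assemblage B. Your best chance of seeing it was in that empty lane.

So you tell the vet that F is present and zoonotic status is undetermined. Then you repeat GDH, and consider assemblage-specific PCRs as well.

Suppose GDH now shows B. Does it lose by two votes to one? It does not. Confirm it, bearing contamination and recombination in mind, and report a probable mixture with a potentially zoonotic member. Even that would not prove the cat infected the child.

Suppose the extra tests fail. Your answer remains undetermined. You earn the words "none detected" only when assays capable of finding A and B in mixtures have succeeded. Our knowledge of these preferences rests on small numbers, so mix known DNAs and see what your own primers find.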